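It is tempting to blame a soft legume gel on poorly linked protein. When acid has thickened the mixture before heating, though, trapped air is a probable culprit, because a compression test registers holes as well as network strength.

Disease genes can similarly seem to occupy special positions in interaction networks. Part of that distinction belongs to the cellular functions in which they concentrate, and usually shrinks against function-matched controls. Each comparison carries a hidden second difference.

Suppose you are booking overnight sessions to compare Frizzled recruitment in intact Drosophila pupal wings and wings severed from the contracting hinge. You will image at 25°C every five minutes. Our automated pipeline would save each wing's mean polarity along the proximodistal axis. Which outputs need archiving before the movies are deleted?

Your groups experience different deformations, and a summary that absorbs such a difference cannot later be unmixed. Orientation is your trapped air. In fly embryos, pulling can turn myosin-rich junctions towards an axis and inflate projected polarity without recruitment. Intact wings might likewise appear to recruit more Frizzled. Embryo findings vary between groups, and wings need their own check.

Archive every junction's intensity and angle, with cell identity and time. From these, fit the second harmonic of intensity against angle and calculate each cell's unprojected amplitude before averaging. Compare amplitude and its rate of change across pupae, and treat alignment as a separate readout. Keep the movies until you have checked whether any difference survives without projection.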